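When does a second readout count as a second opinion? Cell biologists often follow DNA repair with two markers, 53BP1 and γH2AX. In certain mutants both vanish while the DNA remains broken, possibly because the signalling that produces them is impaired. A severe defect then looks mild. Whenever a single fault could deceive both readouts, their agreement offers no protection against it.

Bear this in mind when booking our tissue oximeter.

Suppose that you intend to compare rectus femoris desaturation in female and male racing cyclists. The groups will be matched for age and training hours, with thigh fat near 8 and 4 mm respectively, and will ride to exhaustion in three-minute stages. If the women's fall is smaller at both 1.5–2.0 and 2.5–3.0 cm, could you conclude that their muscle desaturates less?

The two separations are your two markers, and the fault that could deceive both is the adipose layer. It loses less saturation during exercise than muscle does, so more of it probably means a smaller recorded fall at either spacing. A difference in fat could be published as a sex difference in muscle.

We therefore don't accept agreement between pairs as evidence of negligible dilution, even in athletes. Multi-distance analysis largely removes thin absorbers such as pigment, but several millimetres of fat can blunt both pairs similarly. Measure thickness under the probe in everyone. Plot each pair's fall, from light pedalling to exhaustion, against thickness, looking within each sex as well as overall. Also calculate 100 × (long − short)/short for total hemoglobin, where a positive value suggests layering. If falls decline with thickness, include it in the group comparison. If the groups barely overlap in thickness, report that you cannot separate sex from fat.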